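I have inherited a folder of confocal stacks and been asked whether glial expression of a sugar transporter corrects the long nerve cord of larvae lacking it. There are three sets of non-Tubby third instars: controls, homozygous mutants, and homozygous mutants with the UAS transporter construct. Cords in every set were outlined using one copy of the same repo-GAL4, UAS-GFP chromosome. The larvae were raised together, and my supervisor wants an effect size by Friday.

My first decision is which group to use as the baseline. That takes care when the driver enters only through the rescue cross. Because repo-GAL4 disrupts a gene that glia need, it can worsen a mutant cord, and a rescued animal can then look just like a driverless mutant.

Here, though, the GFP outline comes from that same driver chromosome in every larva. Whatever the insertion does to cord length is already present in my mutant group. I can make the ordinary comparison with the stacks I have, and no new baseline cross is needed.

I will hide the genotype labels, measure each cord between the same landmarks, and count each larva once. The effect size will be the mutant mean minus the rescue mean, with a Welch confidence interval. Dividing that difference by the gap between mutants and controls will give the fraction corrected.

On Friday I will show the individual lengths, both estimates and the full genotypes, and describe the result as the correction achieved by adding the construct in this background.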